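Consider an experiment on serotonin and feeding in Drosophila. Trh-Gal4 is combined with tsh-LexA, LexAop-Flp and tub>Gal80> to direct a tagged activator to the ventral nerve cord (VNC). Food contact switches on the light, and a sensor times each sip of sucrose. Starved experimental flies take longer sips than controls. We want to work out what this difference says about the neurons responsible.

The activator appears wherever Trh-Gal4 is active and Flp has excised Gal80. Nothing in that rule requires a cell to lie in the VNC. In practice, a few lateral subesophageal (SEL) and posterior lateral protocerebral (PLP) brain neurons can qualify. The activated set is then:

S = labeled VNC cells ∪ residual SEL cells ∪ residual PLP cells.

Light reaches them together, so the measured difference is effect(S). One measurement cannot separate three contributions. Nor can we assume that SEL contributes nothing, since those cells appear to be sugar-responsive neurons, though only by position.

Subtracting the tsh-Gal80 result from the full-driver result does not help. The restricted patterns may overlap, effects need not add, and a subset can oppose its parent population.

The procedure follows. Establish S by co-staining the activator and serotonin in several flies of the behavioral genotype, counting SEL and PLP cells. Attribute the longer sips to every group in S. Then activate SEL alone, or remove brain expression and retest. A VNC conclusion follows only if the effect remains when S verifiably contains no brain cells.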